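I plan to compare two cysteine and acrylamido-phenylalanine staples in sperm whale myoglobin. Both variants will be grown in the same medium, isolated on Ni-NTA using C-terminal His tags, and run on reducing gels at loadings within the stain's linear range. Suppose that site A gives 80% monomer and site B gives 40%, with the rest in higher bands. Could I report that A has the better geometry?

**Best answer:** Saturated bands often undermine densitometry, but your loadings take care of that.

The weak link is treating a product ratio as a property of the starting design. When a molecule can react either internally or with its neighbours, the ratio can also depend on how it was prepared. Identical handling won't cancel that contribution if its size varies between samples.

His-tagged, nickel-purified myoglobin with your electrophile forms dimers and oligomers in just such variable amounts, including at good sites. No one has pinned down why. Both of your numbers could understate the sites, and B might be as good as A.

Make both variants without the tag, omitting it genetically because proteolysis may come after the damage. Load the lysates onto SP Sepharose in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and run a gradient to 500 mM NaCl. Check for truncation products, then hold the concentrated pools overnight near pH 8.5. Compare the sites using the stapled, parent-like and dimer bands from those samples.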